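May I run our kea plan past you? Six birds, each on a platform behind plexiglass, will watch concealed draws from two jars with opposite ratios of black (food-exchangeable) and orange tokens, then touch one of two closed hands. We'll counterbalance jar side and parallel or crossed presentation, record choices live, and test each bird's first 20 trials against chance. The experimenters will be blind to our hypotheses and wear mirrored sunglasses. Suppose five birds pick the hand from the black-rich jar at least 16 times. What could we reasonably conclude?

I'll follow the information from jar to score sheet. It starts as a visible difference between the jars, but with opposite ratios in similarly filled jars, the black-rich one also holds more black tokens and fewer orange ones. Any of those features could guide a bird, which limits what I can say about its strategy.

The token then travels in a closed fist. Could the experimenter give the answer away? Sunglasses hide gaze, plexiglass limits close inspection, and counterbalanced sides and crossing defeat simple position habits. Subtle cues remain possible, but I doubt they would drive 80% accuracy in five birds.

Finally, a touch becomes a written score. Live recording could introduce errors, but turning a chance score of 10 into 16 needs about six favourable mistakes per bird. That is implausible for a discrete touch to one of two hands. Guessing gives at least 16 out of 20 only about 0.6% of the time per bird.

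I would conclude that these five kea reliably choose the hand drawn from the jar more likely to yield food, tracking it even though the token is hidden. That is consistent with using the jars' contents to anticipate a draw. Whether they use proportions, absolute numbers or a quickly learned jar preference is a question for further conditions.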